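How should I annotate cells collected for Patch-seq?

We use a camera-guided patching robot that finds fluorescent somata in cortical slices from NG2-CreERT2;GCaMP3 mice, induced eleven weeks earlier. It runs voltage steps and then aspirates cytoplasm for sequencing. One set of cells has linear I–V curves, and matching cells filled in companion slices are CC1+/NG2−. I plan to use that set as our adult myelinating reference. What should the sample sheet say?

Native GCaMP3 fluorescence declines as oligodendrocytes mature in these mice, so a robot seeking green somata will tend to skip myelinating cells. Your markers and curves also fit differentiating cells, which remain the likelier catch after eleven weeks.

Enter "differentiating (putatively premyelinating), targeted by live fluorescence." Stain companion fills for myelin basic protein, expecting mostly negative branches, and build your reference with a reporter confirmed to stay bright after maturation.

This effect is not well quantified, so test whether myelinating cells in fixed sections show up only with anti-GFP.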